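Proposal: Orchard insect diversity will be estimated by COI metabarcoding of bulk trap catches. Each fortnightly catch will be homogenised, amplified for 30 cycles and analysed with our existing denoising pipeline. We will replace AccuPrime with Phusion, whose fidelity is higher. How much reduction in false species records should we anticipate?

Review: An improvement in one measured error is being extended to errors in general. That can fail whenever a second kind arises by a separate route, particularly if it is harder to detect afterwards.

Phusion should misincorporate less, but denoising already removes most substitutions. Bulk catches also supply related templates on which incomplete products can prime. The resulting chimeras often evade callers and could be recorded as additional species.

Promise no reduction yet, because fidelity does not predict chimera formation. For 16S V4, Phusion can yield about 8% chimeric reads where AccuPrime yields 1%. That evidence is slender, and whether COI behaves similarly needs checking.

Budget for amplifying pooled DNA from individually barcoded insects, plus real catches, with both enzymes at 30 cycles and fewer. Count chimeras against the known barcodes, determine how many your caller misses, and select on chimeras, denoised errors and yield.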